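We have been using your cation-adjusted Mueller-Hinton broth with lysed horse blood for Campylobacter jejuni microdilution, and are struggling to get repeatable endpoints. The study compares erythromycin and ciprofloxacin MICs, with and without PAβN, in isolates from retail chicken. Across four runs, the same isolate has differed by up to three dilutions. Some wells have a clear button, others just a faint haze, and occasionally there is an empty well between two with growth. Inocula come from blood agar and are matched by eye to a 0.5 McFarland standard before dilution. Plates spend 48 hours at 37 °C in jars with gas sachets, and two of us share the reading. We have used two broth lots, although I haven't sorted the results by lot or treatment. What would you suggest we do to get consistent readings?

I'd standardise the inoculum and reading rule first, as both could explain this scatter.

- Use fresh cultures, set turbidity photometrically and inoculate within 15 minutes. Confirm about 5 × 10⁵ CFU/mL by colony count.
- Read independently against an uninoculated well, counting definite haze as growth. With one skipped well, take the higher MIC. Repeat for multiple skips or weak growth controls.
- Check jar seals, match sachets to jar volume, and keep stacks low and humid.
- Include PAβN-only wells, and lower its concentration if growth weakens.

Sort your existing results by treatment, reader and lot, then test both lots together using C. jejuni ATCC 33560 and one troublesome isolate in triplicate. If only one lot fails, set it aside and send us both lot numbers and the results.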